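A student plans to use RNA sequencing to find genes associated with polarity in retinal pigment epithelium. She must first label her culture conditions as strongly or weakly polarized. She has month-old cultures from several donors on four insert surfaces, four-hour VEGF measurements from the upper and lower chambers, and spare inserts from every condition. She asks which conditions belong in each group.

Recovered VEGF equals secretion minus losses. Therefore, the measured ratio is (basal secretion − basal losses) ÷ (apical secretion − apical losses). Those losses are unknown and may depend on coating and timing, so polarized cells can score one or less and enter the wrong sequencing group.

A membrane protein need not reach the medium. Therefore, stain cross-sections for the basolateral marker BEST1 and compute (basolateral summed intensity/signal area) ÷ (apical summed intensity/signal area). Correct polarity gives more than one. Group conditions by mean index only where differences exceed donor variation, keeping VEGF as corroboration.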